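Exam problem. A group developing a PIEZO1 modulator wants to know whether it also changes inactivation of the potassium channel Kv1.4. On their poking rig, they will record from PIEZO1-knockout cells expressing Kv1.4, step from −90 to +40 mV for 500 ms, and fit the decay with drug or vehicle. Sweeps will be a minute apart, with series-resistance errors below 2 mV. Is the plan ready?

Model answer. Cumulative inactivation is the natural worry, but a minute between sweeps allows recovery.

The plan equates decay during a held step with inactivation, which fails if the effective stimulus wanes and channels close for lack of it. That is probably why poking can make an impaired PIEZO1 mutant look normal, since the cell relaxes under the probe. Labs disagree on the extent, so negative poke results need checking by pressure clamp.

That problem requires a gap between what the instrument holds and what the channel senses. Here there is none. Kv1.4 senses voltage, and the amplifier maintains it to within 2 mV throughout the step, so there is no fading stimulus to cause deactivation.

The plan is ready. The group should record the 500 ms steps, subtract leak, fit the decays and compare drug with vehicle as a measure of inactivation.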